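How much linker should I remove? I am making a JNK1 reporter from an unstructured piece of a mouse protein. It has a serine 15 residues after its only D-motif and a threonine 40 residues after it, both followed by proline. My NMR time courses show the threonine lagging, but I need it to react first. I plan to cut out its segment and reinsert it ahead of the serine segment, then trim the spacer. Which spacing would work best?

Probably none, because the threonine will take its slow sequence with it. Between roughly 13 and 43 residues downstream, JNK1 cares little about spacing. It generally prefers serine, and the neighbouring residues can matter even more.

Leave the positions alone. Give both sites equally efficient flanks, keep the prolines, and put serine at 40 and threonine at 15. The distant site should now lead. If that site must remain threonine, you would need flanks favourable enough to overcome the serine preference. Avoid moving the other site upstream to delay it, since it may never finish.

Assign peaks using single alanine mutants and fit each site to p(t) = 1 − exp(−kt). Compare k_fast/k_slow for both acceptor arrangements. If the order stays put, suspect the flanks and transfer them along with the acceptors.

This advice rests largely on c-JUN, and findings elsewhere are mixed, so treat reversal as a prediction. A control with only the D-motif moved will show whether distance matters in your protein.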